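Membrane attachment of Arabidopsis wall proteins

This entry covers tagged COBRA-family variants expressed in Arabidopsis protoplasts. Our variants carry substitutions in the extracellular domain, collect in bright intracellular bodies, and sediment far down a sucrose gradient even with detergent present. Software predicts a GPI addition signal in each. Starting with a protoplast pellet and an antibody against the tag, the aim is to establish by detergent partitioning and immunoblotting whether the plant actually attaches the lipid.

Fast sedimentation suggests aggregation, which can hold anchored protein in the aqueous phase of a native extract. Steps 2 and 3 matter most. The conditions come from limited work on other proteins, so run a known anchored plant protein alongside.

1. Extract the pellet on ice for 30 minutes in 400 µL PBS, pH 7.4, with 2% Triton X-114. Remove debris (16,000 × g, 2 minutes, 4°C). Partition a spare portion natively as a reference.
2. Before any phase split, mix 120 µL extract per reaction with an equal volume of 6 M guanidine hydrochloride. Allow 45 minutes at room temperature. Unfolding at 3 M is thought to uncover buried lipid.
3. Add 150 µL extraction buffer and 1,000 µL PBS containing 0.1% Triton X-114. Hold at 37°C for 10 minutes, centrifuge without cooling (21,000 × g, 10 minutes), and discard all the aqueous layer. Dilution alone leaves about 0.5 M guanidine, enough to prevent cleavage and mimic a missing anchor.
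4. Mix the roughly 50 µL detergent droplet with 550 µL of the 0.1% buffer and chill until clear. This cuts guanidine another twelvefold while retaining the protein.
5. Incubate paired reactions with and without 8 U phosphatidylinositol-specific phospholipase C for 2.5 hours at room temperature. Only an enzyme-dependent shift distinguishes an anchor from a transmembrane segment.
6. Split the phases as before. Precipitate each with methanol/chloroform, using 30 µg BSA to aid recovery. Boil in SDS sample buffer and load matching proportions.
7. Score depletion of the detergent band, because poor PVDF binding weakens the released band. Compare the undigested sample with the native reference to reveal masking, and treat both readings as qualitative.
8. Check the known anchored protein before accepting a negative. If it has not moved, suspect carryover or dead enzyme and repeat with an extra wash.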